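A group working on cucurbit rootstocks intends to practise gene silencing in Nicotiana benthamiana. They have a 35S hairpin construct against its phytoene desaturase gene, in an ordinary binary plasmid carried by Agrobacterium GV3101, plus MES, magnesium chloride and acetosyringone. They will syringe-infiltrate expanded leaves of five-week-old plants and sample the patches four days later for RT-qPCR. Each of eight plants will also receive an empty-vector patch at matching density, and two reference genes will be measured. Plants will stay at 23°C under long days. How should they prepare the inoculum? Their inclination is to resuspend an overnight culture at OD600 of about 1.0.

An OD600 of 1.0 is toward the upper end of the ordinary range for GV3101 in N. benthamiana, and expanded leaves at 23°C generally tolerate it for four days. The hairpin only has to act in the tissue that was infiltrated, so good local delivery is what counts, and neither viral replication nor systemic spread is required.

Say the phytoene desaturase transcript falls. Wounding or a response to the bacteria could depress a gene involved in chloroplast function, but the empty-vector patch receives the same treatment at the same density on the same plant. An unstable reference gene could mimic a fall, which measuring two guards against. Silencing could move into the control patch, but little spread is expected in four days, and it would shrink the difference. A clear reduction across eight plants would be convincing.

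Say instead that nothing changes. Poor transformation is unlikely with this host, strain and density when acetosyringone is supplied, and four days is normally enough for a hairpin to lower its target RNA. The patches may well stay green, because mature leaves already contain their pigments, but the group is measuring transcript and does not depend on bleaching. The remaining way to miss real silencing is for the qPCR to amplify the hairpin RNA or its plasmid, which could even make expression appear to rise. That depends on primer position, which the description does not give, and no change of inoculum would affect it.

I see no reason to spend time on a density series. They should pellet the overnight cultures, resuspend both to an OD600 of about 1.0 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave them for two to three hours at room temperature before infiltrating. The one precaution is to use qPCR primers that amplify a region outside the hairpin fragment, choosing a new pair if theirs falls within it.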